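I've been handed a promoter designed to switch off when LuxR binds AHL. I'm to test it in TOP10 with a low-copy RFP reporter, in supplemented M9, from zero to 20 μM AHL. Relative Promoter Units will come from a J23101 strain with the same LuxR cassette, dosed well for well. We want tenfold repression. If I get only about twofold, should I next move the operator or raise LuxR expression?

Either redesign assumes that the ratio speaks only for its numerator, yet I'd be treating the denominator as well. When two quantities move together, dividing them cancels the change. Immunologists meet this when a displayed protein fragment and the total of its MHC carrier both rise, probably because fragment supply limits the carrier. Fragment per carrier then undersells the response.

My carrier equivalent is J23101, and LuxR plus AHL can repress it, modestly at 10 nM to 1 μM and by around four-fifths at 20 μM. That would inflate my off-state value enough to turn a true tenfold drop into roughly twofold. I could end up rebuilding a promoter that already works.

So I'd change the denominator before any DNA, and may as well do so from the start. The reference keeps LuxR and gets solvent alone. I'll subtract backgrounds, average (dF/dt)/OD over exponential growth, and use that one reference value for every dose. Dosed J23101 wells become a diagnostic, alongside a LuxR-free version and PlacIQ. If J23101 drops only with both components while PlacIQ holds, the repression is specific.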